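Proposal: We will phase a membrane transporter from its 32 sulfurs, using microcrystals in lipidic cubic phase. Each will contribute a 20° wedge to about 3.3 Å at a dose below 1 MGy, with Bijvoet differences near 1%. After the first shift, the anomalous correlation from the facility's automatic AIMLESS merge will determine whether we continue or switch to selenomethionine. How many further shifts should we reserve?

Review: Radiation damage is the obvious concern with microcrystals, but the dose per wedge is modest enough to put it aside. I am more troubled that the schedule hangs on a minute difference, measured only after many fragments have been reconciled with one another. Where the reconciliation is imperfect, its errors can mask that difference, and gathering more fragments need not uncover it.

The first shift's correlation will thus reflect the software as well as the transporter. It may come out misleadingly low, prompting either shift after shift with little gain or months of unnecessary labelling work.

With longer sweeps from small protein crystals, the same sulfur data can fail after AIMLESS and succeed after phenix.scale_and_merge, probably because less scaling error remains. The evidence is narrow, and thin wedges may behave differently, so put a comparison ahead of the booking decision. Merge every consistently indexed wedge in Phenix, using its local scaling and anomalous weighting with Friedel mates separate, and set the half-set anomalous correlation beside the automatic one. If merging is the limitation, the Phenix value should be clearly higher. Drop no wedge merely for lacking a correlation by itself. Then estimate the shifts from the multiplicity gained in the first, budgeting provisionally for 250 or more rather than 60, and judge progress from the better merge after each visit.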